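Someone counting innate lymphoid cells in mice might reasonably trust a lineage reporter, once cells with T cell receptors have been excluded. But the much commoner T cells carry that reporter too, and some show too little receptor to be caught. An additional marker, CD5, exposes them.

Vaccine researchers face something similar when they use fluorescent bacterial sugars to find the B cells that recognise them. Other B cells light up as well, probably because a different receptor grips the sugar. Both methods assume that only the wanted cells can give the signal.

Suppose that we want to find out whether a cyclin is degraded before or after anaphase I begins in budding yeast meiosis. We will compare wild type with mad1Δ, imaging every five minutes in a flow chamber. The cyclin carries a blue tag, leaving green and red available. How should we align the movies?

Alignment lets one visible event define a state across different backgrounds. If other states produce that event, their behaviour gets folded into the average. The tempting event is the escape of the enzyme Cdc14 from the nucleolus, and the counterparts of the stray lymphocytes are cells that haven't reached anaphase. Time zero would come too early, making cyclin destruction look late.

In mad1Δ and mad2Δ cells, Cdc14 often escapes before the kinetochores, which attach chromosomes to the spindle, split into two groups at metaphase I. This doesn't happen in mad3Δ, and the mechanism is unresolved. Unlike the stray lymphocytes, these cells belong in the study, so they must be retimed and kept.

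Use Rec8-GFP and Mtw1-tdTomato, and align on the first frame of sharp, sustained loss of bulk Rec8. Don't wait for the remnant near centromeres to vanish. Also report prophase exit to splitting separately from metaphase, since these mutants take longer over the first and hurry the second.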